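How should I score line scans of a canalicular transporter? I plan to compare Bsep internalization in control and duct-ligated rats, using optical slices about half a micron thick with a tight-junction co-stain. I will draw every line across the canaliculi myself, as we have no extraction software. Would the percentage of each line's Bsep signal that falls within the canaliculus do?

That percentage misses the change on hand-drawn lines. Use the variance of Bsep intensity along the whole profile: subtract the profile's mean from each pixel value, square the differences and average them. Variance drops as a sharply peaked profile flattens, and it is the best discriminator for manually placed lines in this model.

If you also want a ratio, take it at the junctions, which outperform the center even on lines like yours. If open lumen and microvilli emptied of Bsep look equally dark in a thin slice, that would account for the center's weaker showing. Sum the Bsep in 0.5 µm windows on the two junction peaks. Divide by the summed signal in a near 0.5 µm window and a deeper 1 µm window of cytoplasm on each side.

With automated selection the order reverses. Once software filters profiles on the junction channel and keeps the 20–30 per image with the best symmetry and deepest valleys, the junction ratio beats variance. Since you are drawing your own, make variance your primary outcome.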